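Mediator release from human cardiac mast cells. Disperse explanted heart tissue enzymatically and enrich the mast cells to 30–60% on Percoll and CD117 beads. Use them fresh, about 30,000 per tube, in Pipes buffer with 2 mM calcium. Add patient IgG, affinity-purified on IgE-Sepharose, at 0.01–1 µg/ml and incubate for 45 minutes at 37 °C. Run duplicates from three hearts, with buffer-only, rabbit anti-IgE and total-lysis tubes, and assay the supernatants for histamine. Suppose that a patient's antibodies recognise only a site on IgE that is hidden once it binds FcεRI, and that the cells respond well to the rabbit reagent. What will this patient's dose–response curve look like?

Let's follow the histamine, which starts in the granules. We lose some cells during digestion and enrichment, but the lysis tubes measure only what we kept. Digestion could also strip IgE, but the good rabbit response shows that enough remains on working receptors.

To get histamine out, we need to bridge that IgE. The patient's antibodies bound IgE on Sepharose, where their site was exposed, but on the cells it is hidden. They could capture IgE that dissociates, but little does in 45 minutes, and capturing it bridges no receptors.

Could the IgG open another exit, through aggregates acting on IgG receptors? We would need substantial aggregation and responsive receptors. At 1 µg/ml or less, with fresh, unprimed cells, that is unlikely to rival spontaneous leakage.

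Finally, released histamine could be degraded or left with the pellet. It dissociates readily from granules in this buffer, though, and the rabbit tubes show that it survives into our assay.

So we expect a flat curve at the buffer-only level from 0.01 to 1 µg/ml, or about zero after subtracting spontaneous release, in all three hearts. These antibodies bind free IgE but cannot trigger cells through receptor-bound IgE.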